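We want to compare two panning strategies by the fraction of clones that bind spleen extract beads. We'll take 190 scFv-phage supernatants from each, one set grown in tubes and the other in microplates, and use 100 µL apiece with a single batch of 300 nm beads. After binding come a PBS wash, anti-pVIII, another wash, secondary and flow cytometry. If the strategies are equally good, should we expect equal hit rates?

Differences between bead preparations would be most people's first concern, but both sets share one batch.

However, your groups may differ in how much material they supply, as well as in its quality. When a readout includes background that grows with quantity, the better-supplied group earns extra positives, and testing more samples won't remove that bias.

Tubes and microplates can give different phage yields. With a wash before the primary, even phage with no scFv stain strongly at around 10^10/mL. If one set reaches that level more often, expect its hit rate to be inflated. You could end up crediting a panning strategy for better aeration.

You can make background much less sensitive to titre by staining before you wash. Free phage probably divert spare antibody from those stuck nonspecifically, and binders still give usable signal. Pipette anti-pVIII into each binding mixture at 1 µg/mL, shake for one hour, and then spin and wash once.

Verify this first with phage lacking scFv, processed both ways across the yields of both culture formats. The unwashed series should stay about level from 10^8 to 10^10/mL, but beyond that it's untested. Since yield also affects true binders' brightness, grow both sets alike if you can, and give both the same delayed wash.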